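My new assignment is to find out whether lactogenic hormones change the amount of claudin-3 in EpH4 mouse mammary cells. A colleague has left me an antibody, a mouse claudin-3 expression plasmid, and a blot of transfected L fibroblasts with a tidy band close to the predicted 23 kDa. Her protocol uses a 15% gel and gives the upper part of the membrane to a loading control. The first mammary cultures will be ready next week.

Her blot tells me that the antibody sees claudin-3, but it cannot tell me where the mammary protein will run. Epithelial claudins associate, sometimes tightly enough to survive electrophoresis. Native human claudin-23 can sit near 130 kDa although the transfected form sits at 32 kDa. That example is thinly supported, and plenty of claudins run as monomers, so I will leave the position open. Giving away the top of the membrane could mean giving away my signal.

First, I will switch to a gradient gel, check transfer from about 15 to 250 kDa, and probe the membrane in one piece. A total-protein stain can serve for loading.

Second, I will keep the fibroblast lysate as a monomer reference, and test cross-reactivity in claudin-null cells expressing related claudins one at a time.

Third comes the step that settles the matter. I will run EpH4 cells with a non-silencing control beside two independent claudin-3 knockdowns, or a knockout if I can get one. Bands that decline with depletion count, however high they sit. A band that stays put despite effective depletion is probably nonspecific, even at 23 kDa. I will also stain parallel cultures to see that the junctional signal declines.

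Fourth, I will match confluence and differentiation across those validation lanes, so that a less mature culture cannot pass for a knockdown. Hormone and vehicle cultures will share a seeding density and harvest day, and I will check band identity under both conditions.

Fifth, I will quantify the validated bands on unsaturated images, normalize for loading, and compare hormone with vehicle. My record will give their apparent masses, the lysis buffer, the reducing agent and the heating conditions.

If a high band passes, dividing its mass by 23 will give me a rough subunit count. I will call it only consistent with an SDS-stable oligomer, since it could include other claudins or migrate anomalously.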